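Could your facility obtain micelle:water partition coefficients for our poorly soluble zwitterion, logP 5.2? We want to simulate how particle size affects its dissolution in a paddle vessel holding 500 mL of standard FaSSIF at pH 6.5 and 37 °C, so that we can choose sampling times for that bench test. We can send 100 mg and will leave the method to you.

Coefficients for this kind of compound can travel badly between fluids, since they depend on what the micelles contain. Oleic acid, which standard FaSSIF lacks, can roughly halve fasted solubility. An intestinal model built on the standard value may then predict too much fasted absorption and too little food effect.

Your simulation, however, is of a vessel filled with standard FaSSIF. We can measure in the very fluid being modelled, so there is no difference in composition to cause an error. We will determine equilibrium solubility in that medium and its blank buffer, at pH 6.5 and 37 °C, and calculate the apparent coefficient in the usual way.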